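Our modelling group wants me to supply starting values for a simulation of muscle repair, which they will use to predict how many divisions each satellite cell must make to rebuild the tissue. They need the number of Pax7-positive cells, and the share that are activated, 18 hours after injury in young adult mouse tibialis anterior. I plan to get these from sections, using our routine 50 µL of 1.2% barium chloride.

An 18-hour satellite cell count depends heavily on the injection: 10 µL roughly halves it, and 50 µL leaves far fewer still. If the modellers took my 50 µL count as typical of injury, their small starting pool would inflate the divisions required. I need to retain more cells and tell them that the values describe only those still detectable under this protocol. I will inject 10 µL, section at several levels, and score spared patches apart from the lesion. Then I will send the damaged-region counts and activated fractions, with uninjured baselines alongside.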